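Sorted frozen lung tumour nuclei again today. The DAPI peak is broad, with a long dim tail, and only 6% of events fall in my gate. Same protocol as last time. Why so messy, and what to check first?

My best bet is a necrotic or partly thawed piece of tumour. With the protocol unchanged, the tissue is the likeliest variable, and degraded DNA and nuclear fragments give exactly this dim tail. Next is understaining, if this piece released more material for the same DAPI, followed by overlysis or a sorter problem.

I'll look at the leftover suspension under the microscope first. Mostly debris with a few intact nuclei points to the tissue, so I'd cut a firm, viable region on dry ice, guided by an H&E section if available. Widespread blebbing suggests overlysis, which calls for halving the lysis time and homogenising more gently.

If the nuclei look good, I'll dilute an aliquot to about a million per mL, restain with DAPI at 2 to 5 µg/mL for ten minutes and run it slowly. A tighter peak implicates staining or flow rate. If beads also run broad, the sorter needs cleaning or aligning.

The 6% alone says little, since debris inflates the denominator. I'll threshold on DAPI, gate singlets and keep the brighter peaks, which may be aneuploid tumour nuclei. If today's sorted nuclei are intact and plentiful, they're probably usable. If every piece is dirty, I'll add an iodixanol cushion before sorting, or switch blocks if intact nuclei are scarce.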